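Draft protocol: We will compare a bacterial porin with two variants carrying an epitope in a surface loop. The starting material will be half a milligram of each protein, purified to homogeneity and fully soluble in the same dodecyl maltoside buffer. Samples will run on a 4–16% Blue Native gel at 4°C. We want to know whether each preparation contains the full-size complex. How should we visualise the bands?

Comments: Different detergents could shift migration, but your samples share one buffer. Comparing tagged complexes also raises the question of recognition, since a probe undercounts anything whose binding site is disrupted or enclosed. In membrane extracts, a polyclonal can show a mutant's small species yet miss its large one, and so can fail alongside an anti-tag antibody, making functional tests necessary.

You, however, have ample pure protein, so nothing has to be picked out of a mixture. An ordinary protein stain needs no epitope and will reveal both forms.

1. Load about 5–10 µg of each protein beside native size markers.
2. Run the gel as planned, then fix it and stain with Coomassie.
3. Score each variant for a band at the position of the wild-type complex.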